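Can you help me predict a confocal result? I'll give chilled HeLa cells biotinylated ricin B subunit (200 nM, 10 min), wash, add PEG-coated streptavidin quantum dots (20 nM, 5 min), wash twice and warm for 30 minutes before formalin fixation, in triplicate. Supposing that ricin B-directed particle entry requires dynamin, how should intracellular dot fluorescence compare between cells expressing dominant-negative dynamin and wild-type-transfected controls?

I picture the cell sitting in the cold with endocytosis stalled, while ricin B coats its surface galactose and the dots attach to the biotin. Could this treatment disable uptake in both groups? Twenty minutes or so of chilling is reversed within minutes of warming, and the B subunit lacks the ribosome-inactivating chain, so the control cell has most of its half hour to internalise dots.

The mutant cell binds dots too, but on warming it cannot pinch off the carriers they need. It may have increased its dynamin-independent fluid uptake while expressing the mutant, but the free dots have been washed away, and I am supposing that the bound ones require dynamin. That leaves little scope for a bypass.

At fixation, its dots are therefore still on the membrane or in attached invaginations. These could look internal at the thin cell edge, but optical sections through the cell body should separate most of them from real endosomes.

I expect markedly lower intracellular dot fluorescence in cells expressing dominant-negative dynamin, with a persistent surface signal, against bright internal puncta in wild-type controls. Weakly expressing cells will retain some uptake, and total cell-associated fluorescence may differ little.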